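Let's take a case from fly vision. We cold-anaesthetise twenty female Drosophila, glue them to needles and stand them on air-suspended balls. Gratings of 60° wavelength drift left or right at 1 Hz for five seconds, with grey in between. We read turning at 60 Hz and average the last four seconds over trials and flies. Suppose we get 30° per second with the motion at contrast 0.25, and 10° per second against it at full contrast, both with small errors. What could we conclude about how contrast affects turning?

Let's put the scales on the board. A 60° grating at 1 Hz moves at 60° per second. Over our four-second window, the flies turn a net 120° with it at low contrast and 40° against it at full contrast. Could we be seeing aliasing? The eye samples about every 5°, so spatial reversal needs wavelengths below roughly 10°, and we are six times above that. Saturation at high contrast would flatten the response, but would not by itself change its sign.

Next we should ask whether brief, fast turns against the grating could outweigh steady following. If following stayed at 30° per second, we would need 40° per second of opposing rotation, roughly one 40° saccade every second. A fly can do that, but these could not simply be resetting movements, which give back some or all of the angle gained. They would have to overshoot it consistently, and specifically at high contrast. That would still be a real reversal of net turning, so it bears on how the fly does it while leaving our measurement intact. At 60 Hz, a saccade lasting roughly 100 ms spans six samples, so we can look for them in the traces we already have.

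Finally, we have dropped the first second. Motion responses begin within roughly a tenth of a second, while adaptation can develop over seconds. An initial turn with the grating could therefore be missing from our number, which limits the claim to the later response.

We can conclude that, under these conditions, contrast changes the direction of mean sustained turning: it is with the motion at 0.25 and against it, at a third of the speed, at full contrast. Stronger contrast does not simply produce stronger following. The averages alone don't tell us whether the opposing turn is smooth, where between those contrasts the sign changes, or which circuit causes it.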